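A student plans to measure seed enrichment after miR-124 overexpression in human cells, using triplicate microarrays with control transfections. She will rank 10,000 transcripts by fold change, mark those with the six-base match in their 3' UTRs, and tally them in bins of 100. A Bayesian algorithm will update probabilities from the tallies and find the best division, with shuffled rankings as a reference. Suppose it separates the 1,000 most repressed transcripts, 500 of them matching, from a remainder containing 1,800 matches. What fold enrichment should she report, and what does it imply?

The counts give a match rate of 500 in 1,000, or 50%, in the repressed group, and 1,800 in 9,000, or 20%, in the remainder. Overall, 2,300 of 10,000 transcripts match, or 23%. That is a plausible background for a hexamer in UTRs around a kilobase long, and it leaves plenty of room for enrichment before the measure saturates.

Binning could matter, because the division can only fall at multiples of 100. But the selected group spans ten bins, each holding about 50 matches against a background of 20, so the signal is much broader than the resolution. If the boundary moved down a whole bin containing, say, 30 matches, the rates would become 48% and 19.9%, and their ratio would shift from 2.5 to about 2.4. Bin size would matter for a signal confined to a few dozen transcripts, but it hardly does here.

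Choosing the best division also flatters the estimate a little. However, a random set of 1,000 would contain 230 matches with a standard deviation of about 13, so 500 is roughly twenty standard deviations above expectation. Searching about a hundred boundaries cannot produce that, and the shuffled rankings should come nowhere close.

She should report a 2.5-fold enrichment in the 1,000 most repressed transcripts relative to the remainder, 50% against 20%. If she uses the whole list as the reference, the figure is about 2.2-fold, so she should name the denominator. This is strong evidence of seed-associated repression, as expected from direct miR-124 targeting, with roughly 300 more matching transcripts in that group than the remainder's rate predicts. It doesn't make all 500 direct targets, or make a match sufficient for repression, since 78% of matching transcripts lie outside the group.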